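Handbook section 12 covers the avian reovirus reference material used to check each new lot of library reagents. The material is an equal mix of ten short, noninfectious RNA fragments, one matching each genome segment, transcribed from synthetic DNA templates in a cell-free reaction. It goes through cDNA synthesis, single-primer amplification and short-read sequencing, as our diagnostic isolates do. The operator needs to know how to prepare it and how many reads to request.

Reads arise from whichever RNAs enter reverse transcription and are then amplified. In field isolates from chicken cells, host rRNA persists through Capto Core 700 cleanup and can leave only a few percent of reads viral, so those samples need rRNA depletion. This reference is made without cells and contains no chicken rRNA. Prepare it in the ordinary way.

1. Treat with DNase I and clean up with beads, so that leftover template cannot pass for successful cDNA synthesis.
2. Go directly to cDNA synthesis, amplification and library preparation. Depletion probes would have nothing to remove, and extra handling loses RNA.
3. Include a water blank to reveal contamination.
4. Request reads equal to 200 × total fragment length / (usable read length × passing fraction), which gives about 200× depth. Nearly all usable reads should match the reference, so add only a margin for uneven pooling.
5. Inspect each fragment's coverage, because a good mean can conceal a dropout.

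Use the result to judge the reagents only. It cannot predict the viral share of an isolate.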